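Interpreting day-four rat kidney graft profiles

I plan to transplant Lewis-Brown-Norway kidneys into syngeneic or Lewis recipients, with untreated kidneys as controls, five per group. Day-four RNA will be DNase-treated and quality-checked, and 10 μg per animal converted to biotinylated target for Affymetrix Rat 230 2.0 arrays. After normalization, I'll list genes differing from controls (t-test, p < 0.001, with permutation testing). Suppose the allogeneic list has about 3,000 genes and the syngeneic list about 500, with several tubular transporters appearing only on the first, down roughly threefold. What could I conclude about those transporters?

I first wonder what appearing on only one list means. A transporter could fall twofold in syngeneic grafts and narrowly miss p < 0.001, so absence from that list doesn't show that surgery had no effect. I'd compare the two graft groups directly. If syngeneic values sit near the controls, the decrease is associated with rejection. Chance worries me little, since it would supply only about 30 of the 3,000 hits.

Next I ask whose RNA is being measured. By day four, an allograft contains many activated leukocytes, which the syngeneic graft largely lacks. A fixed 10 μg therefore includes less tubular RNA, even if every tubular cell is unchanged, and normalization cannot undo that. To explain a threefold fall alone, the infiltrate would have to supply two-thirds of the RNA, which seems high. But a share of a third to a half, as a rough guess, would give a 1.5- to twofold fall, a substantial part of the effect. Loss of damaged tubular cells could add to it.

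I would conclude that these transcripts make up about a third as much of the total RNA in rejecting kidneys as in untreated ones. Some real repression is likely, but probably less than threefold per cell, and these lists establish neither specific regulation nor reduced transport. I'd check whether the transporters fall further than other markers of the same nephron segments, then use in situ hybridization or immunostaining to see whether intact tubules express less than those in syngeneic grafts.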